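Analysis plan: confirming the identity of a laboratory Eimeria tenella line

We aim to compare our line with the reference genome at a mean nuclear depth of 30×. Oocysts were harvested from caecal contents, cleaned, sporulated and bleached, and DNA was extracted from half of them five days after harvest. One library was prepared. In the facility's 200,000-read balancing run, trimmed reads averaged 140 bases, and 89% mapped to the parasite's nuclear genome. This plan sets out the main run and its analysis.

Sequence the existing library now, ordering about 15 million reads. Expected depth equals read count × trimmed length × nuclear mapped fraction ÷ genome size. Here, 15 million × 140 × 0.89 ÷ 53 million gives about 35×, which leaves a margin for duplicates and filtering.

The extraction date was considered in reaching this decision. Oocysts processed within days of harvest can yield libraries with very little parasite sequence, probably because DNA from the bird and its gut bacteria persists through cleaning. Such batches benefit from about five weeks in 2% potassium dichromate at room temperature before extraction. However, the balancing run measured this very library, and nearly nine reads in ten already come from the parasite nucleus. Aging the remaining oocysts would cost a month and could barely raise that share.

Reads will be trimmed and aligned to the reference, and duplicates will be marked. We will report the mapped fraction and achieved depth, classify the unmapped reads, and call variants at adequately covered sites to assess how closely the line matches the reference.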